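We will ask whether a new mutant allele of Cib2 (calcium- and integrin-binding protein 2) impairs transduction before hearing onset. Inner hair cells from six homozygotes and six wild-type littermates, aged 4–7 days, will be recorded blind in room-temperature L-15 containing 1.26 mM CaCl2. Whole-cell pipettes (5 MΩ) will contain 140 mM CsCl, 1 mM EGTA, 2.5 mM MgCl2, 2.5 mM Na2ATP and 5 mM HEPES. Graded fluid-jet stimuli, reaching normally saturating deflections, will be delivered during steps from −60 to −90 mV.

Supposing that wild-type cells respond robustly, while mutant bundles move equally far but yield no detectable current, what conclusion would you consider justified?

If I imagine this conclusion proving wrong despite good wild-type responses and normal bundle movement, I need something that silences functional channels only in mutants.

Could losing a calcium-binding protein let calcium accumulate and shut them? EGTA is a slow buffer, so it does little right beside a channel pore in either genotype. But calcium-dependent adaptation mainly shifts the operating range, and calcium block at 1.26 mM is partial. To erase the response, calcium would have to hold virtually every channel shut throughout strong deflections, even though closure cuts off its entry and pumps keep clearing it. CIB2 is also unlikely to supply much of the cell's bulk buffering. I might expect altered kinetics or resting open probability from this mechanism, but hardly silence.

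I also wonder whether dissection could break tip links while leaving bundles mobile. That can happen in one preparation, but it is unlikely to silence cells from all six mutants while sparing littermates handled blind. If mutant links are inherently missing or fragile, that is itself an effect of the allele. With a reversal potential near zero, −90 mV provides ample driving force.

I would therefore conclude that the homozygous allele abolishes, or reduces below detection, conventional mechanotransduction in inner hair cells at 4–7 days. The defect precedes hearing onset and cannot be explained by inadequate bundle deflection. These recordings would not distinguish defective channel gating from failed channel delivery or disrupted tip links, nor establish what happens in outer hair cells.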